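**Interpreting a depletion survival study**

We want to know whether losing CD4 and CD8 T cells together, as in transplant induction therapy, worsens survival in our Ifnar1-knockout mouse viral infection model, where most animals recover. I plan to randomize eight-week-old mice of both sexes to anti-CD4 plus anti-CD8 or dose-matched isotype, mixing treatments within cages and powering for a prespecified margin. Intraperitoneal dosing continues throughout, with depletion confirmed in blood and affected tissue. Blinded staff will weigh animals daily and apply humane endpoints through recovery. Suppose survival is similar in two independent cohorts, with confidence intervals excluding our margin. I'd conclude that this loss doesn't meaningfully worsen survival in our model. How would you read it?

Similar survival would mislead most readily if the T cells had never been lost or had returned during infection. Blood counts can overstate depletion in organs, and a short antibody course can permit recovery. Here dosing continues throughout and depletion is confirmed in affected tissue as well as blood, so a substantial surviving population is an unlikely explanation.

Another possibility is that something harms the controls and narrows the gap. Depleted mice might shed virus longer and expose their cagemates, but those animals are already infected and developing immunity, so further exposure is unlikely to add much mortality. Mixing treatments also prevents cage conditions from masquerading as treatment effects. Controls could react to repeated foreign antibody more strongly than mice lacking CD4 help, but this would have to cause appreciable deaths to conceal a meaningful effect, and that would stand out in a model where most animals recover.

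That usual recovery also leaves ample room to detect worsening. Following animals through recovery addresses delayed deaths, and confidence intervals excluding the prespecified margin provide evidence against meaningful harm, beyond a mere failure to find a difference.

The remaining concerns involve claims that are not being made. Depletion could remove both protective and damaging T cell activity, or allow virus to persist in survivors, but the question concerns the net effect of combined loss on survival. Ifnar1 deficiency shapes the immune response, and clinical induction regimens have additional effects, but both arms share the genotype and the conclusion is confined to this model.

None of these risks is strong enough to warrant a change, so the study should go ahead as planned. Given the supposed results, it is reasonable to conclude with fairly high confidence that combined CD4 and CD8 depletion is unlikely to worsen survival by the prespecified margin or more in this model.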